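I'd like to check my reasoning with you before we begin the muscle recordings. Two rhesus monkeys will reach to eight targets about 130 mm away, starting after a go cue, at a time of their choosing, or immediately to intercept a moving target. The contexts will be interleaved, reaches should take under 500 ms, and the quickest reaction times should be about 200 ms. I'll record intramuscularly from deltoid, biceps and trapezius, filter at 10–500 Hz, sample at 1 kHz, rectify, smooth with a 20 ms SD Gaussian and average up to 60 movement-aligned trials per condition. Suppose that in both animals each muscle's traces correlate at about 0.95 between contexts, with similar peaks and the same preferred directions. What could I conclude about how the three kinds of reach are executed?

Let's imagine we declared the reaches alike and were wrong, then work backwards to where the difference disappeared.

Our first suspect is smoothing and averaging. A Gaussian with a 20 ms SD halves amplitudes at around 9 Hz, so it blurs brief events. However, the main agonist and antagonist bursts last roughly 100 ms or more and survive well. Movement alignment also removes reaction-time differences. Occasional corrections during interception could average away, but a consistent change in burst order or substantial change in timing would lower the correlations.

Our second suspect is the correlation itself, which ignores gain and offset. A monkey could drive the same pattern harder, or stiffen its arm while waiting, and still give us 0.95. Yet we also have similar peaks and the same preferred directions, and interleaving makes electrode drift common to all contexts. That leaves room for only modest differences, which we can see by overlaying the unnormalized traces, including their baselines.

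Finally, we have sampled only three muscles. For the rest of the arm to behave very differently, it would have to produce reaches to the same targets while leaving these major shoulder and elbow muscles almost unchanged. That is possible for the wrist and fingers, but unlikely for the main reach, particularly if hand paths and speeds agree.

We could therefore conclude that, in both monkeys, the three kinds of reach are executed with essentially the same average pattern of activity in the recorded muscles, despite being initiated differently. This would not establish that the brain prepares them identically, since different preparation can lead to the same output. It would give us good grounds for comparing neural activity across contexts without large differences in muscle output confounding the comparison.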